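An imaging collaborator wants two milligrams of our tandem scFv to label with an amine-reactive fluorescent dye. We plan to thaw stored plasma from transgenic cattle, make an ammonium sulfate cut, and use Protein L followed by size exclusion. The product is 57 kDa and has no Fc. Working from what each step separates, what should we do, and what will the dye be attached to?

The dye labels whichever proteins are present. Protein L capture from bovine plasma delivers product plus bovine IgG, albumin–product complexes and kappa chain, contrary to what charts imply. IgG has an Fc and the product doesn't, so Protein G separates them: apply the neutralized eluate in phosphate-buffered saline, pH 7.2, and save the flow-through, now depleted of most IgG. Albumin complexes are larger, so Superdex 200 reduces them. A kappa species near 50 kDa on nonreducing gels still travels with the monomer. Send that fraction, telling your collaborator to expect labeled kappa chain too.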